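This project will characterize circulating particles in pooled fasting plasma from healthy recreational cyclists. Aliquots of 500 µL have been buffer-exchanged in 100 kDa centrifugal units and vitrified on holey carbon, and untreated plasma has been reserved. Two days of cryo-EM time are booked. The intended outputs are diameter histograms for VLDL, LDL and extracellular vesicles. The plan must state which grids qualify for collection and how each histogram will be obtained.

Grids will qualify on visible VLDL, and LDL will be sized separately after a pilot density ultracentrifugation of reserved plasma. Buffer exchange at 100 kDa leaves enough albumin, immunoglobulin and fibrinogen to camouflage LDL, so histograms from these grids would underrepresent it despite its abundance.

A qualifying grid will have thin vitreous ice and filled, bilayer-free spheres of about 30–80 nm. A granular background is acceptable. Features of 18–25 nm will be reported only as putative LDL. Vesicles of about 50 nm are expected sporadically and are not required.

VLDL and vesicle histograms will come from 35 nm size exclusion fractions, which lose the protein background but are also depleted of LDL and HDL.

Pilot movies at 0.55 nm per pixel, −5 µm defocus and about 32 electrons/Å² will establish image numbers. Bilayer segmentation and Hough circle measurements will be verified manually for each preparation. Counts will not be presented as concentrations.

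Because the hidden fraction of LDL is unknown, identical purified LDL spikes will be imaged in buffer and retentate.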